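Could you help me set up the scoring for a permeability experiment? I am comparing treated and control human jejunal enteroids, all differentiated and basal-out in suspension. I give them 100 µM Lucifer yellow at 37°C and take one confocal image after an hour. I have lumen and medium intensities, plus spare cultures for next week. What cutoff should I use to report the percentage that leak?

I would use the spare cultures for a retention experiment, because a cutoff on those snapshots could give you the opposite of the truth. Your brightest enteroids may be your tightest. Their cells can export Lucifer yellow into the lumen, most likely using BCRP, and good junctions keep it there.

Start with a time course in controls. The evidence is slim and other groups' results are mixed, so make sure yours accumulate dye. If they stay dark until EDTA opens them, ordinary exclusion may be fine.

Otherwise, load to the plateau, trying 30 minutes first, and call that time zero. Follow around 40 enteroids per arm for 90 minutes in medium with calcium. For each, compute R as lumen over adjacent bath, and report R(t)/R(0). Then add more EDTA than there are divalent cations and reimage after half an hour.

Pick the cutoff that separates untreated from EDTA-treated enteroids, and call one intact only if it loaded, held and then dimmed. List nonloaders as uncertain. Include a dye washout well too, since pumping can compensate for a slow leak.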